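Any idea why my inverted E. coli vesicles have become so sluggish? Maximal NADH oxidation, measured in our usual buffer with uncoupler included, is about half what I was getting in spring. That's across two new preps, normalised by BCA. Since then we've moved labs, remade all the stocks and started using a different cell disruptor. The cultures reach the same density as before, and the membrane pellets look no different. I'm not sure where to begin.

My first suspect is the new disruptor, followed by the remade stocks. Start by assaying a frozen spring aliquot, if you have one, beside a new prep. If only the new one is slow, look at preparation. If both are, look at the assay.

- Harsher disruption or heating can damage complex I. Split one cell batch between your current setting and a single, well chilled pass at lower pressure, including the old machine if possible.
- More outer membrane or trapped soluble protein can dilute specific activity. Suspect this if protein yield has risen while total activity hasn't. Wash the membranes, reduce the passes and check your BCA against fresh standards.
- A stock may be wrong. Make fresh NADH, checking that 100 µM gives an A340 of 0.62, verify buffer pH and magnesium, and retitrate the uncoupler, since excess inhibits. Measure the actual cuvette temperature too.
- Different aeration can change respiratory chain composition at the same final density. Match the old flask filling, shaker orbit and harvest phase.

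If that doesn't locate it, compare NADH, deamino-NADH and succinate oxidation. Disproportionately low deamino-NADH activity points to complex I, because NDH-2 barely uses it. A general decline suggests protein normalisation, quinones or the terminal oxidases.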